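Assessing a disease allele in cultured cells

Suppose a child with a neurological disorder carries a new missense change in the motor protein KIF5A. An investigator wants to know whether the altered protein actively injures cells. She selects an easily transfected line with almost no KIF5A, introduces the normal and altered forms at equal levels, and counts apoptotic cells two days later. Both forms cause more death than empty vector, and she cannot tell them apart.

A cell that lacks a protein may still possess its activity. Most cultured lines express KIF5B, a paralog of KIF5A. Normal KIF5A added on top may create a harmful surplus, and a toxic reference can hide a variant's own toxicity completely.

The remedy is to make the paralog an experimental factor. After confirming that KIF5B is abundant, treat cells with control or KIF5B siRNA. A day later, give each group empty vector, wild type or variant. Use a knockdown that vector cells tolerate, and verify depletion and matched expression at harvest. Express death relative to vector within each siRNA group, then test the construct-by-siRNA interaction across independent experiments.

The depleted cells are the informative ones. If wild type becomes harmless there, an inactive variant should be harmless too, so continued killing points to a toxic gain of function. If both forms kill, revisit knockdown and expression level.

Such masking has little direct evidence behind it and must be tested for each protein. Check a positive result with a second siRNA, then in patient cells against corrected controls.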